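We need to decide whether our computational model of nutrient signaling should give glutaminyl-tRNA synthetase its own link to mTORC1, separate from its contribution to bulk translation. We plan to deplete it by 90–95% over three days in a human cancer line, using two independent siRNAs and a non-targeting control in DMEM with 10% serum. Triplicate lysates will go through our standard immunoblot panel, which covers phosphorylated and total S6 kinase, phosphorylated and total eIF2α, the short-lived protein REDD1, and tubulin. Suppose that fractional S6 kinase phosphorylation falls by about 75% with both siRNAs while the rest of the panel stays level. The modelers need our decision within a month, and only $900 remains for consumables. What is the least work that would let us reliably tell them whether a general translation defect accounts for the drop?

Would I expect a general translation defect to lower S6 kinase phosphorylation? Not necessarily. Acute elongation blockade usually raises it, by sparing amino acids and depleting REDD1. But three days of inadequate tRNA charging is a different stress, so direction alone doesn't settle this.

Could the drop be an artifact? Two independent siRNAs make an off-target effect unlikely, and steady total S6 kinase excludes simple loss of the protein.

Doesn't the flat panel show that translation is intact? Level eIF2α phosphorylation argues against a strong stress response at harvest, but elongation can slow without one. Tubulin is long-lived, and equal protein loading hides reduced output. REDD1 is more informative, yet stress-induced transcription or slower degradation could offset reduced synthesis. All three could therefore look normal while translation falls.

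Would a puromycin pulse suffice? It would go a long way if incorporation were normal. If it fell, however, I couldn't tell cause from consequence, because mTORC1 inhibition itself reduces translation. I need to see whether a comparable defect, produced another way, lowers the signal too.

Which comparison is fair? Cycloheximide is cheap, but it leaves tRNAs charged. Depleting another synthetase matches both mechanism and timing better. I would choose histidyl-tRNA synthetase, which lies outside the multisynthetase complex, and avoid the leucyl enzyme, which has its own mTORC1 connection.

What would I do, then? I would run one triplicate, three-day experiment with the existing siRNAs and two against the histidyl enzyme, pulse briefly with puromycin, and blot for incorporation and the usual panel. Two siRNAs, puromycin and its antibody should just fit the budget and the month. The comparison counts only if it suppresses synthesis at least as much as glutaminyl depletion does.

If it reproduces the drop, I would advise against a separate link. If it spares S6 kinase, I would add one, marked as possibly indirect. I expect the latter, with moderate confidence.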